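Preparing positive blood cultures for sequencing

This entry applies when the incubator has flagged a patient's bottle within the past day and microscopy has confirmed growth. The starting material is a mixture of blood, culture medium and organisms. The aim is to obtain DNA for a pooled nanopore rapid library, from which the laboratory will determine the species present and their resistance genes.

Bottles flag because microbes have multiplied, so their DNA usually outweighs the patient's.

1. Omit host depletion. It offers only about 1.6 times the microbial sequence and can leave pore-damaging impurities.
2. Extract 1–1.5 mL of untreated broth with the BiOstic Bacteremia kit, because it removes inhibitors.
3. When A260/230 is below 2.2, purify with 1.8× AMPure XP beads and retest. Exclude persistent failures, because pooled samples share pores.
4. Monitor pore survival, since that cutoff rests on limited experience.
5. Delete human reads computationally, which cannot harm the run.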